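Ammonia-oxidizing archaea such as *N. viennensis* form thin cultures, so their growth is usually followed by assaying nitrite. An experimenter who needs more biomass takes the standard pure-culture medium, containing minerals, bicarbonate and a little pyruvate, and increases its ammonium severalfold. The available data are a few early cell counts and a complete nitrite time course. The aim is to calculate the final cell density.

The telling detail is that ammonium went up while pyruvate stayed fixed. The cells obtain carbon from CO2, but spend pyruvate neutralizing their own peroxide.

Let N be the nitrite formed and X₀ the starting density. Early counts give the yield Y = ΔX/ΔN, so X = X₀ + YN.

Suppose each mole of ammonia oxidized costs k moles of pyruvate. A supply P then lasts until N = P/k. Beyond that point, growth can stop although oxidation persists, giving approximately:

X = X₀ + Y × min(N, P/k).

Simple extrapolation thus doubles the real gain if pyruvate runs out halfway.

Sustaining growth through a total ammonium supply A, feeds included, requires P ≥ kA. Because k is poorly known, use the working recipe **P ≥ A/2**, and test it with late counts. If they plateau as nitrite rises, restore that ratio and count again. For an undersupplied culture lacking a final count, budget on the last measured density. This limit may disappear where catalase or partner organisms remove the peroxide.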